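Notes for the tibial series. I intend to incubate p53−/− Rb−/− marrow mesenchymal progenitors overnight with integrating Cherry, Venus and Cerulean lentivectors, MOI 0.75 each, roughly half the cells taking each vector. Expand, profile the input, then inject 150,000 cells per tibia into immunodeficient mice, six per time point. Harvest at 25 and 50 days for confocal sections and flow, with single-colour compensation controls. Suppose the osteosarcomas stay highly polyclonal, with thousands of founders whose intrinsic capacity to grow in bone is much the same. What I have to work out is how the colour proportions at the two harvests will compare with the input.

Colour proportions at both 25 and 50 days should closely match the measured input. Independent transduction at about 50% per vector gives eight classes of roughly 12.5% each: three single colours, three doubles, one triple and one unmarked. Each coloured class is therefore about 14% of marked cells.

The integrated labels are inherited, and every class contains hundreds of founders with similar growth capacity, so chance differences between clones largely average out. With 2,000 founders, sampling alone gives a standard deviation of roughly one percentage point per class, and uneven local growth will add a little. Sections may show single-colour patches, but whole-tumour flow should show no consistent shift between harvests.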